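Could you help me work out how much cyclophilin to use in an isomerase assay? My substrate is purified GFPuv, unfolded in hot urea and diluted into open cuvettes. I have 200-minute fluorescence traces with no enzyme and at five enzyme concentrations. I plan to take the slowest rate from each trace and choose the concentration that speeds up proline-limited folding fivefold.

Your slowest phase may be chromophore maturation, which would make your baseline roughly eightfold too slow. Even unreduced GFP can gain 10–20% of its recovery this way, near 0.02 min⁻¹.

Fit the enzyme-free trace with three free exponentials, if it supports them. Then denature your own GFPuv with 5 mM dithionite, dilute into aerated buffer, and fit its reoxidation rate. If the third rate matches, exclude that phase from the folding fractions and titrate against the second, near 0.15 min⁻¹. A match is indirect evidence, so check whether deoxygenation removes the tail.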